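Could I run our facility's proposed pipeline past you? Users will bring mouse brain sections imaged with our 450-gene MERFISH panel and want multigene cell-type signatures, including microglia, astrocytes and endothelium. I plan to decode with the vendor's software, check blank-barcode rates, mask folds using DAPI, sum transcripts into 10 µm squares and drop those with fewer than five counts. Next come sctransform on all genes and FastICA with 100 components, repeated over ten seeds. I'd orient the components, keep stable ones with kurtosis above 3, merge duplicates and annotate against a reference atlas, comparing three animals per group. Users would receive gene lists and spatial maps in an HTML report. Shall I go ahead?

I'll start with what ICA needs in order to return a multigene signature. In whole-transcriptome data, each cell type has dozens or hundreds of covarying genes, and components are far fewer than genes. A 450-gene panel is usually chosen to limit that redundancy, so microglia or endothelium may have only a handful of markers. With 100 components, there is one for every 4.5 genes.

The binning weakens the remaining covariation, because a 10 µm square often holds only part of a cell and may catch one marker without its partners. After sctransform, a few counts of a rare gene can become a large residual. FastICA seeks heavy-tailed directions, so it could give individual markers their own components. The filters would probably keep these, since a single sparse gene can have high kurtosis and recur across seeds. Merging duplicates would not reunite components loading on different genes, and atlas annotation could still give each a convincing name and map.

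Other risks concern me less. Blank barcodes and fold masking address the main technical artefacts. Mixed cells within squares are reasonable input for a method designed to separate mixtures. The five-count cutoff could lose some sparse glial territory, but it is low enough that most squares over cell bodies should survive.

So which setting would restore the missing covariation? Asking for fewer components leaves the squares just as sparse, and risks folding minor types such as microglia into stronger neuronal or regional signals. Discarding single-gene components would tidy the report without recovering their signatures. Bin width acts on the cause, because doubling it roughly quadruples the transcripts per square and makes it likelier that a cell's markers are counted together. Since ICA separates mixtures, I have no reason to hold the squares to the size of one cell. The limit comes when they are so wide that each contains much the same blend of glia and vessels, and where that happens has to be measured for this panel.

I would not launch at 10 µm. Keep the 100 components and regrid one dataset at several widths from 10 to 90 µm. For each, plot the fraction of components with only one gene whose loading has an absolute z-score of at least 3. Choose a width comfortably clear of the rise in that fraction, where your three cell types still appear as multigene signatures. About 40 µm, a few cell bodies across, is a sensible starting value.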